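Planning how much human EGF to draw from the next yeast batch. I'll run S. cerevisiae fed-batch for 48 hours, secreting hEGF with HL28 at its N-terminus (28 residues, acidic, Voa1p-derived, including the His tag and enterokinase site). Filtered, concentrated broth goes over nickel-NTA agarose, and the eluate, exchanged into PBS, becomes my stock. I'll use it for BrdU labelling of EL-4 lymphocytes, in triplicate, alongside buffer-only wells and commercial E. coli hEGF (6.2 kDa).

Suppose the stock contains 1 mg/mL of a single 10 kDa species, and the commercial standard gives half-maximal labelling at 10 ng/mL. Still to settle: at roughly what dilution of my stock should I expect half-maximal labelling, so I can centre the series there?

I should centre the series at about 1:60,000, which is roughly 16 ng/mL of the fusion protein.

The comparison has to be molar, because the tag adds mass without adding binding sites. The standard's 10 ng/mL at 6.2 kDa is about 1.6 nM. My stock, at 1 mg/mL and 10 kDa, is 100 µM, so reaching 1.6 nM takes a dilution of about 62,000-fold. Matching by mass would give 1:100,000 and underdose by a factor of 1.6.

Could 28 acidic residues spoil folding or receptor binding enough to move the midpoint? They would need to disturb the disulfide-bonded core or cover the binding surface. EGF's first few residues are flexible and lie outside that core, and its main receptor contacts are further along the chain. It is also naturally made with a long N-terminal extension and generally tolerates fusions at that end. A soluble, charged tag should stay out in the solvent, so I expect similar molar potency and see no need to cleave it for this assay. Even a two- or threefold shift would fall well inside the series.

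I'll make a 1:1,000 working stock (1 µg/mL) through two dilution steps, using medium with carrier protein to limit losses to plastic. Seven threefold steps will give final concentrations of about 430, 145, 48, 16, 5.3, 1.8 and 0.6 ng/mL, spanning roughly 1:2,300 to 1:1,700,000. The standard will run alongside at matching molarities, centred on 10 ng/mL, with the buffer-only wells as baseline.

In triplicate at 100 µL per well, the whole series uses only about 0.2 µg of fusion protein. A single 10 µL aliquot of stock will therefore cover the assay and many repeats.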